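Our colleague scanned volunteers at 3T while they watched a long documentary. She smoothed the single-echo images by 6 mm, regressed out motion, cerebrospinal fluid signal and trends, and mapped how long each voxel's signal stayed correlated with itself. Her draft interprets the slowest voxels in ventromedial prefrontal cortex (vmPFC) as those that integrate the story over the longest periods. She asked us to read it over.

The map needs adjusting for signal quality first. In data like these, voxels with poor signal near the sinuses tend to show longer autocorrelation, possibly because breathing, movement and drift add slow noise. Signal quality can account for about half of the map's variance. Findings differ between labs, so she should check her own scans.

She should calculate temporal signal-to-noise ratio (tSNR) as each voxel's mean, taken before denoising, divided by its temporal standard deviation. Fitting a·exp(−bt) + c to about 100 seconds of autocorrelation gives a decay time of ln[a/(0.1 − c)]/b, with fits flagged if c ≥ 0.1.

Most importantly, she should plot decay time against tSNR, regress tSNR out, and correlate the residual map with one made separately from an independent acquisition. Agreement would show reproducible structure, although anatomical artifacts can also repeat.

She should then see whether vmPFC outlasts visual cortex at matched tSNR, trusting the order more than the seconds, and rerun with other smoothing and filtering.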